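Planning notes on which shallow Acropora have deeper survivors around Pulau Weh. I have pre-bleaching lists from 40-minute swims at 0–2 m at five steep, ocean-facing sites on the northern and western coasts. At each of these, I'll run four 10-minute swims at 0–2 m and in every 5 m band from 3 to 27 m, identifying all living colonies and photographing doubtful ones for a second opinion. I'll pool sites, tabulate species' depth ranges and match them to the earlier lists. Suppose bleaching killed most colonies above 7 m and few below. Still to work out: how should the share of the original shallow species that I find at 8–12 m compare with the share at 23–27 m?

Timed swims record presence for a given effort, and each band gets the same 40 minutes per site. Light and wave energy decline with depth, so shallow Acropora specialists drop out down the slope, leaving depth generalists and deeper species. Both bands lie below the main mortality, so their overlap with the old lists should mostly reflect natural depth limits.

Could pooling make site differences look like depth differences? That would need different sites to supply different bands, but all five contribute equally at every depth and also supplied the original lists. An unusually rich site enters both sides of the comparison, so pooling is sound for these coasts.

The share should be clearly higher at 8–12 m than at 23–27 m. The upper band is bright enough for many shallow species yet escaped most of the deaths, while only a small minority of broad-ranging species are likely to reach the lower one. The main refuge should therefore lie just below the bleached zone, and species confined to the top few metres will have little or none.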